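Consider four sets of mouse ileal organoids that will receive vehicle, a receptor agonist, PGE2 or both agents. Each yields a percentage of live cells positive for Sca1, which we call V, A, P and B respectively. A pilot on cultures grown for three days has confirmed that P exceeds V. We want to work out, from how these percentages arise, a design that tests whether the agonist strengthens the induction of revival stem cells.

Add the agonist on Day 1 and PGE2 on Day 2, then harvest all groups on Day 3. To see why, take a simplified model with background b, separate effects a and p, and enhancement proportional to existing YAP activity Y:

V = b, A = b + a, P = b + p, and B = b + a + p + kY.

Therefore, (B − P) − (A − V) = kY.

Background cancels, so waiting is unnecessary. After roughly 72 hours Y fades, hiding enhancement, while the control difference P − V stays positive. Not every enhancer depends on Y, so check by comparing equal exposures begun on Days 1 and 3.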